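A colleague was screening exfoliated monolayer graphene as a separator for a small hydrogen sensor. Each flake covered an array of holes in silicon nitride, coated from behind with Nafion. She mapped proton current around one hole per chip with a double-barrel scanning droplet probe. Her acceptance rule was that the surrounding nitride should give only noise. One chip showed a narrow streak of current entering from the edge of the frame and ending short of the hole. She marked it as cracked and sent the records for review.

The streak runs out of the frame, and on this chip there are more holes outside the frame. It could be following a wrinkle connected to one of them. Protons that cross the crystal at a wrinkle enter a cavity, which can lead them to the Nafion, probably through trapped water. Both graphene and nitride could be intact, so her rule risks discarding a good separator.

Before rejecting the chip, she should do the following.

1. Confirm that the streak lies on monolayer material and that the Raman D peak is absent there.
2. Collect atomic force microscopy height and adhesion images extending to the adjacent holes. Images from before coating will not do, since coating adds wrinkles. The ridges to find are a few nanometres tall and tens of nanometres across.
3. Recalculate the blank using flat graphene on nitride, clear of ridges and hole rims.
4. Use settled readings, such as the final 100 ms of a 500 ms dwell, and check that the current between the barrels indicates similar wetting on and off the streak.
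5. Superimpose current and topography. This is the deciding step. A streak that tracks a ridge to any Nafion-backed hole supports channel transport, even though the droplet makes it look broader than the ridge. A streak with no such link warrants a search for damage or leakage.
6. Plot separate histograms of log current for flat support, supported wrinkles, and the wrinkled, rim and featureless areas over holes. As controls, bare Nafion should give far more current and thick hexagonal boron nitride none.

The review cannot clear the chip in advance. Evidence for this pathway is sparse and comes from monolayer boron nitride, and neither its reach nor its usual current is known. For graphene it is a possibility that her overlay can test.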